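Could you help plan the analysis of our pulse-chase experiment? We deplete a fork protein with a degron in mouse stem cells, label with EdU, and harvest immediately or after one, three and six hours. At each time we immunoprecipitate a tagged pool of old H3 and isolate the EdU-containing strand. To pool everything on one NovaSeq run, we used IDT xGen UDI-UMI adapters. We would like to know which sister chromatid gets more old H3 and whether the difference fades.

The xGen UDI-UMI adapters are the detail that affects your whole time course. SCAR-seq libraries built with them reportedly return the nascent strand's complement. Conventional scoring would give you plausible kinetics assigned to the wrong sister.

1. Define F and R from forward and reverse read 1 alignments, and verify that your software has not already exchanged them.
2. Normalise each strand, subtract its matched input, set negatives to zero and drop poorly covered windows.
3. Calculate **(R − F)/(R + F)** at every time and average around initiation zones. The leading sister is favoured when the left flank is negative and the right is positive.
4. Include an identically processed H4K20me2 library from MCM2-2A cells, and require it to show its known leading bias before naming either sister. The adapter effect rests on a brief note with no mechanism given, and consistency across times cannot test it because all times would flip together.

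If asymmetry fades, measure old H3 on labelled chromatin by spike-in-normalised ChOR-seq. A ratio alone cannot separate gain on one sister from loss on the other.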